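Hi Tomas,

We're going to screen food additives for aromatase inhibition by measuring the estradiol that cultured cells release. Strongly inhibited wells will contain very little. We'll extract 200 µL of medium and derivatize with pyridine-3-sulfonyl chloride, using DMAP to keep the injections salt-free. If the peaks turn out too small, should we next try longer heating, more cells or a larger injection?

Hi Ruth,

All three options leave in place a catalyst chosen by convention. When a catalyst suits its reaction partner poorly, much of the signal is missing before the sample reaches the instrument, and effort gets spent on the wrong step.

With your reagent, DMAP produces about 40% as much estradiol derivative as carbonate buffer does. Moderate and strong inhibitors could both fall below your limit and look alike.

Change the base first. DMAP is useful with an activated aryl fluoride, but falls short even with dansyl chloride, at about 70%, while quinuclidine equals carbonate with both sulfonyl chlorides. Add quinuclidine free base in acetonitrile, enough to neutralize the HCl released, plus another equivalent if your reagent is the hydrochloride. Adjust concentration and time to a plateau, then check absolute areas against carbonate, desalting both sets identically.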